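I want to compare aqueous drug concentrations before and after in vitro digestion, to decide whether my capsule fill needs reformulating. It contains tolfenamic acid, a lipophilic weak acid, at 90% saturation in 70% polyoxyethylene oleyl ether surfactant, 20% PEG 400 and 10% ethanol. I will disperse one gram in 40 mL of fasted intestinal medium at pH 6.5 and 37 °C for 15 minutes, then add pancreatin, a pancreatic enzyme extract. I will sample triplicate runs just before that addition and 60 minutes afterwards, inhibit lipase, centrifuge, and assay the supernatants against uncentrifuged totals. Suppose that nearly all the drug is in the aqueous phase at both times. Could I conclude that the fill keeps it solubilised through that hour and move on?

The usual worry with digestion is that pancreatic enzymes break down the surfactant holding the drug. That happens with ester-linked surfactants such as polysorbates, but yours joins its oleyl chain to polyoxyethylene through an ether bond, which lipases and esterases do not hydrolyse. PEG 400 and ethanol offer nothing to digest either. Little change after adding pancreatin is therefore what the chemistry predicts, and would not suggest a failed assay. Any digestion of phospholipid in the medium should be minor beside the amount of intact surfactant.

Dilution is the next concern, since the fill starts at 90% saturation and its cosolvents lose most of their solvent power in 40 mL of medium. However, you will still have 0.7 g of surfactant, or about 17 mg/mL, far above its critical micelle concentration. Tolfenamic acid is also largely ionised at pH 6.5, which helps its solubility, and with so little fatty acid being released, digestion should hardly move the pH. Some supersaturation remains possible, but if it led to appreciable precipitation, your first sample would reveal early losses and your second would reveal later ones. Your claim covers only that hour, so it does not require equilibrium solubility.

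Could the supernatant overstate what is solubilised? Drug in oil droplets can mislead, but this fill contains no oil and should disperse into micelles. Precipitated drug is denser than the medium and should pellet, while drug in micelles stays up and properly counts as solubilised. Comparing against uncentrifuged totals also accounts for the volume added with the pancreatin, so that dilution will not be mistaken for precipitation.

Yes, if nearly all the drug is aqueous at both times across your triplicates, you can conclude that the fill keeps it solubilised through that hour under these conditions. I am confident in that reading, and it would give you no reason to reformulate, so run the test as planned and move on.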